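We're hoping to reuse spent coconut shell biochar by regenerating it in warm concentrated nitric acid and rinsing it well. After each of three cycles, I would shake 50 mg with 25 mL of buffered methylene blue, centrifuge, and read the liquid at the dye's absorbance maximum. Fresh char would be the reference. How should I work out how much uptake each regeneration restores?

Test whether methylene blue reads correctly in liquid that has contacted the regenerated char before you calculate any uptake. Concentrated nitric acid can leave wood biochar that browns solutions despite repeated washing and moves some dyes' bands to longer wavelengths. With your char and dye, that is something to anticipate and check. A band that moves without changing height reads low at its former peak, which would flatter the regeneration. Brown color works the other way, and subtracting it does nothing to restore the band.

Do the following for fresh char and after every cycle.

1. Shake 50 mg in 25 mL of dye-free buffer for the same time and at the same temperature as the assay.
2. Centrifuge, draw off the solid-free liquid, and confirm that its pH is still the assay pH.
3. Add a known amount of methylene blue to one portion. Give another the same volume of buffer to make the blank.
4. Record whole spectra of both portions, a normal assay supernatant, and a standard in buffer. Subtract the blank from the spiked portion and the supernatant.
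5. Compare every measurable band with the standard for position and shape, and see whether the spike gives the concentration you added. Agreement on all counts would persuade me that my concern does not apply to that batch. A colorless rinse would not.
6. For batches that agree, calculate percent uptake as 100 × (ci − cf)/ci, with ci the initial and cf the blank-corrected final concentration. Compare this with the fresh char's value.

If a batch fails and you need its uptake, I would try chromatography, though poor recovery of dye spiked into the leachate would make me drop that idea.

Keep your regeneration procedure for now, run this inexpensive comparison, and quote restored uptake only for the cycles that pass.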